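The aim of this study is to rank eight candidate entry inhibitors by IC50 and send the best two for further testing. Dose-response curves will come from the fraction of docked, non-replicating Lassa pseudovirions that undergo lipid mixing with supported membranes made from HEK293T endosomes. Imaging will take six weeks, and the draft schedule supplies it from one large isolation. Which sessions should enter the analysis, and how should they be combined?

**Eligible material.** Only endosomes held at 4 °C for at most two weeks will be used, so the schedule needs at least three isolations. Stretching one isolation by freezing it at −80 °C gives malformed membranes on which particles dock normally but do not fuse. Every compound could then appear to block entry, and the ranking would be meaningless.

**Session acceptance.** Membranes must look smooth, and the vehicle control must show clear fusion. Docking counts cannot qualify a session, since they miss freezing damage.

**Normalization.** For each membrane, calculate F = fused particles / docked particles. At each dose, relative fusion is F(compound) / F(vehicle), using the vehicle from the same day and isolation. Refrigerated stock loses roughly a quarter of its activity over two weeks, so a shared early control would flatter compounds tested later. No fixed storage correction will be applied.

**Ranking.** Fit relative fusion against log concentration for each accepted session, and average the log IC50 values across isolations. Advance the two compounds with the lowest averages.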